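Spraying a sterile, hormone-deficient plant is meant to tell you whether a compound can replace the missing jasmonate. If seed forms, the compound worked. Yet even the known active conjugate can fail, possibly because it never reaches the anthers inside closed buds. Success with a volatile relative tells you nothing about that delivery.

Now take a zoologist staining intact insect glands for fat. One species stains brightly, so the dye is good. Another stays dark, simply because its gland wall shuts the dye out, and it stains once cut open. In each field, the reassuring control may never have faced the obstacle that the sample did.

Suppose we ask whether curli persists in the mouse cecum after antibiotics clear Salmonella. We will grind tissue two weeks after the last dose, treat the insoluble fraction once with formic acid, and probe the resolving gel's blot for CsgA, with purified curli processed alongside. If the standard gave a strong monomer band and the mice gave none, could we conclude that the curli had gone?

Ask whether control and sample are equally exposed. Purified fibers lie open to the acid, like the gland that admits dye. Cecal fibers sit among debris, which may enclose them as a bud encloses anthers. That mechanism is conjecture, but the failure is real: one treatment can leave tissue curli too large to get out of the well. We might announce clearance with the amyloid still there.

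So we could not draw that conclusion. Tissue calls for three successive rounds to release CsgA monomer and dimer. Take the washed pellet from 50 mg, add 500 µL of 90% formic acid, freeze for an hour at −80°C, and lyophilize for a day. Do that twice more with fresh acid. Include ceca collected before clearance and ceca from uncolonized mice. Then blot the wells along with everything else, and where specific signal remains only at the top, treat again before calling the result.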